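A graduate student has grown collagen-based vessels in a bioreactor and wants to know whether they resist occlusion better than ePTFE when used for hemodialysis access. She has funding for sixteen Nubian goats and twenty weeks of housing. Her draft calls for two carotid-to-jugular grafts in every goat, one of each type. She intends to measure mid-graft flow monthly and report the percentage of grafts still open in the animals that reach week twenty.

Arteriovenous grafts, whether engineered or ePTFE, tend to constrict the vein they empty into, and here those veins carry blood away from the brain.

**Question 1. How should she allocate the grafts, and why?**

She should place only one in each goat. Her draft permits paired statistics but keeps no jugular in reserve. Stenosis can develop on both sides by around the fourth week, and inadequate collateral drainage then means cerebral edema and loss of the animal. She should randomly assign eight goats per material, four on each side, with the remaining jugular left alone or sham-operated. Showing a patency difference may take a larger herd. The grafted vein can still narrow.

**Question 2. What must change if two grafts per goat prove essential?**

She needs agreed neurological humane endpoints and a small pilot observed for longer than four weeks. Enrollment is the desired number of finishers divided by (1 − p), with the loss fraction p tentatively one third. Sixteen finishers would take twenty-four goats. Support for that fraction is weak and labs disagree, so she should test it in her pilot and update it.

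Under either design, she should image the grafts and both jugulars about weekly. Two narrowing veins endanger the brain and call for prompt veterinary assessment and closer checks, even with brisk flow in an alert goat. A swollen head, dullness, head pressing, ataxia, blindness or seizures is an emergency, whether or not anything has occluded.

**Question 3. How should she investigate and report failures?**

She should cut sections through the venous junction and draining vein before blaming a clot, since neointimal overgrowth alone can block flow. Any goat that dies early needs its brain examined. Finally, she should recompute patency over every graft implanted. Counting only week-twenty animals would discard those with the worst stenosis and flatter the result.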